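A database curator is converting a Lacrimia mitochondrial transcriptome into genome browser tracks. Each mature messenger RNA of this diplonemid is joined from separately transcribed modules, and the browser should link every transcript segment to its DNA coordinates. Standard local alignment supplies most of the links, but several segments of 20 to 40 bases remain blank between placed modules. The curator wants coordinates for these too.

These transcripts arise from modules whose ends can undergo dense deamination. A becomes I, sequenced as G, and C becomes U, sequenced as T. Local aligners trim mismatch-rich ends, so an edited end resembles a missing module.

Its template must then adjoin a neighbouring hit. Writing G as A and T as C in both sequences erases the edits, so recode and extend both neighbours into their flanks without gaps. Restore the bases to check the editing direction. With equal base frequencies, L recoded positions match accidentally with probability 0.5^L. A long fit therefore supports enlarging the existing module.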